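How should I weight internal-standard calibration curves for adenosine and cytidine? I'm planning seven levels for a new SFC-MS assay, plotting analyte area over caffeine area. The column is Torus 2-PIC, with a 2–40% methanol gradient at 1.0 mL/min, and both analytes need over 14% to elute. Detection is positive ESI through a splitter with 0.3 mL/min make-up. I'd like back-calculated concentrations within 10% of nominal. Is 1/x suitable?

Your denominator is caffeine eluting early from 2-PIC after a 2% start. Under those conditions its area varies by around 15% RSD, while retention stays stable and make-up flows normally. The suspected reason is a pulsing spray while the mobile phase is mainly CO2. A caffeine area that comes out 15% low raises both ratios by about 18%, and no weighting can remove that from an unknown's result.

Start at about 10% modifier before building the curves. Both analytes need more than that to elute. This reduces the standard's scatter and leaves the separation intact, though that rests on practical experience rather than systematic testing.

Verify it with a mid-level calibrator, injected six times from 2% and six times from 10%. Compare the area RSDs of caffeine and adenosine in MS and inline UV. Noise limited to caffeine in MS implicates the MS end. Noise in UV as well, or no gain at 10%, sends you to the diluent, injection volume, points per peak and integration.

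If caffeine tightens and the analytes remain resolved, run your seven levels from 10% and choose the weighting from those residuals.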